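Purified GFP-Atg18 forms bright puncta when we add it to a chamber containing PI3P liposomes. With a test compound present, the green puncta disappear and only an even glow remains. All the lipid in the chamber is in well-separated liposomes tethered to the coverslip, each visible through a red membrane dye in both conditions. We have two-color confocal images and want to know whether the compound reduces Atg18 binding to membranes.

Measure green fluorescence at each red liposome, and read its loss as reduced binding. Vanishing puncta are ambiguous inside cells, where protein may remain on countless unseen membranes and fractionation is needed to find it. Here every membrane has a known, visible position, so there is no hidden membrane pool to account for.

The calculation follows from the sources of light. Green intensity in a region around one liposome is G = aN + b, where N is the number of bound molecules, a is the brightness per molecule, and b is background, including free protein. Red intensity is L = cA + d, where A is membrane area, c is dye brightness per unit area, and d is red background. Subtracting the backgrounds and dividing gives:

S = (G − b)/(L − d) = (a/c)(N/A).

At fixed settings, S is proportional to bound protein per unit of membrane. The constant a/c cancels when you compare conditions.

1. Use compound and vehicle images taken with the same protein concentration, incubation time and exposure, with no saturated pixels.
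2. Select regions in the red channel, so that liposomes with no green punctum are included.
3. Estimate both backgrounds from a ring around each region, scaled to the region's area.
4. Correct for any bleed-through using liposomes without protein, and confirm that the compound does not alter the brightness of either fluorophore.
5. Calculate S for every liposome and average it within each chamber.
6. Divide the compound mean by the vehicle mean, and estimate uncertainty across independently prepared chambers.

A ratio well below one shows that less Atg18 occupies the membranes, and a ratio near zero means that binding is undetectable. You can report that directly from the images, without a membrane pellet. An Atg8 lipidation assay would add nothing, because this chamber contains no later pathway step that could have stalled.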